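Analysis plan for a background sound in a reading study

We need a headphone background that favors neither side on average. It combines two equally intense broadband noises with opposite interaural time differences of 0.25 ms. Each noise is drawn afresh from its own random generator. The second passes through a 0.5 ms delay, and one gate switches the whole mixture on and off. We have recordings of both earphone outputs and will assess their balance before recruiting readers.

We will use ordinary long-term spectra and cross-correlation. These can mispredict the heard side when the second noise is a delayed copy of the first. Interference then creates fixed level differences, which pull toward the lag if they agree across frequency. If they alternate, the lead wins, plausibly through timing cues during envelope rises.

Our noises come from separate generators. Their powers therefore add without stable notches, and delaying one gives neither a special relationship to envelope rises. The shared gate also leaves neither with an earlier onset. No envelope weighting is needed.

We will average each ear's power spectrum across recordings and calculate 10 log10 of the right-to-left power ratio in each band, expecting values near 0 dB. We will then check that the average interaural cross-correlation is symmetric about zero. Any consistent imbalance will prompt a check of generator levels and earphone calibration.

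If both checks pass, we will accept the background as balanced, although it may sound broad. A brief listening check will confirm the absence of a consistent side preference.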